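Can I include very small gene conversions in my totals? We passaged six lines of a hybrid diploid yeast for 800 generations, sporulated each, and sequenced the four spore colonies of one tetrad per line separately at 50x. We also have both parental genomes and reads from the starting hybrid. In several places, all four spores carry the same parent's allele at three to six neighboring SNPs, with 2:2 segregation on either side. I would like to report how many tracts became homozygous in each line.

Yes, include them. Small tracts are doubtful when they are inferred from the reads of a diploid. There, the caller must decide whether one allele or two are present, and a shared alignment error can make a few neighboring heterozygous sites look homozygous. That is why such calls normally need about ten SNPs or independent confirmation.

Your genotypes come from four separately sequenced haploids, each with just one allele to identify. A site that was still heterozygous would segregate 2:2, or occasionally 3:1 after meiotic conversion. Your 4:0 pattern is already the evidence one would seek to confirm a short tract, so a ten-SNP minimum would only discard good data.

You can go ahead with the ordinary analysis.

1. Keep the SNPs that were heterozygous in the starting hybrid and can be scored in all your spores. This excludes sites that were homozygous before passaging.
2. Within each tetrad, join consecutive markers that segregate 4:0 for the same parent. Leave out 3:1 sites, which point to conversion during sporulation.
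3. Check that every spore has normal coverage across each tract, so that a deletion is not scored as a conversion.
4. Record the minimum span between the outermost 4:0 markers and the maximum span between the flanking markers that still segregate.
5. Merge nearby runs under one stated rule, separate internal tracts from those reaching a chromosome end, and total them for each line, including those with three to six SNPs.

In your methods, say that the calls rest on complete tetrads, and give the number of markers in each tract. Describe the totals as detected tracts, since conversions falling between markers are invisible and one tract can reflect more than one repair event after 800 generations.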